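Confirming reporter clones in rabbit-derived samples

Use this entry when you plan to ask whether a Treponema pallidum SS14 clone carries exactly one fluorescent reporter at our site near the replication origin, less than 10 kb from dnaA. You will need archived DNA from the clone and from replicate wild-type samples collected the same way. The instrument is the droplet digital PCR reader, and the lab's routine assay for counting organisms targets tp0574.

1. Use dnaA as the reference, provided the vector and homology arms lack it. Against distant tp0574, this SS14 insert reads about one-third to two-thirds too high, even in rabbit samples. Neighboring dnaA removes most of that.
2. Digest between potential tandem copies, sparing the targets, so that each counts separately.
3. Divide reporter concentration by dnaA concentration.
4. Compare with native insertion site/dnaA in the wild-type replicates, because single copies can still deviate by about a fifth.
5. Investigate reproducibly higher ratios. Since ratios cannot prove structure, test every clone for backbone and sequence the locus.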